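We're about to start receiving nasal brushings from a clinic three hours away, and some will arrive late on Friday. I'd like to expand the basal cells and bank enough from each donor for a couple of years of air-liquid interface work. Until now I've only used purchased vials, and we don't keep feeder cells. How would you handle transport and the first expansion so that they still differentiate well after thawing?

I would ship the brushes cold, seed them on arrival even on Fridays, expand feeder-free in PneumaCult-Ex Plus and freeze at the end of passage 1. Low passage and avoiding confluence matter most for later differentiation.

1. Supply the clinic with tubes containing about 5 mL of medium with antibiotics. Ask for two inferior turbinate brushings per donor, submerged immediately and shipped at 2 to 8°C without touching frozen packs.
2. Flush the cells off the brushes and spin at 300 g for five minutes. Small clumps attach well, so don't chase a single-cell suspension. Seed into one or two collagen-coated wells of a six-well plate, or a T25 for a generous pellet.
3. Include Primocin at 100 µg/mL, or gentamicin and amphotericin B, for the first week, as contamination is a common cause of loss. Add 5 to 10 µM Y-27632 at seeding to help survival. Change the medium after 24 to 48 hours, then every two days.
4. Passage at 60 to 70% confluence, usually after one to two weeks, or sooner if colony centres become crowded. Reseed at about 5,000 cells per square centimetre in T75 flasks.
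5. Freeze about 500,000 cells per vial in CryoStor CS10 or medium with 10% DMSO, cooling at 1°C per minute and moving to nitrogen the next day. Aim for 10 to 20 vials, reserve three as master stock and test for mycoplasma.
6. Thaw one vial per donor, expand once and seed inserts by passage 3. Check cilia and TEER after four weeks at air-liquid interface, alongside your purchased cells.

If nobody can seed on Friday, refrigerate until Saturday morning, but avoid waiting until Monday. Keeping coated plates ready makes the evening job about half an hour.

If you need more cells, adding 1 µM each of A83-01 and DMH-1 with Y-27632 can extend expansion, although ciliation and ion transport still decline with passage. Feeders are only worth establishing if sparse samples repeatedly fail. Rehearse the whole route with two or three consented volunteer samples before the first precious one arrives.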